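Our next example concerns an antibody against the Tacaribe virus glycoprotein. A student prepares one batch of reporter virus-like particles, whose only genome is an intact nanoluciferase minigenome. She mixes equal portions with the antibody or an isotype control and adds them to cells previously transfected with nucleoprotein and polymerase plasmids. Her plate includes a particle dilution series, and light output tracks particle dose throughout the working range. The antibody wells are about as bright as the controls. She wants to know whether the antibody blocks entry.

A hasty verdict would wrongly blame the helper plasmids and throw away a usable answer. Recall when that suspicion is deserved. If Tacaribe particles are made alongside a defective genome, extra nucleoprotein and polymerase in the targets can conceal its interference, probably because the two genomes no longer compete for scarce proteins. For that question, you would rely on untransfected targets, provided they were bright enough.

Now, what is inside her particles? They carry only the reporter minigenome, and every well draws on the same batch. There is no rival template whose effect the helpers could relieve. The antibody acts on entry, before those proteins have anything to copy. Could amplification have reached a ceiling? Her dilution series answers that, because fewer particles give less light.

So she keeps her transfected targets and does the ordinary calculation. She subtracts background, divides the antibody signal by the isotype signal, and takes one minus that ratio as the fraction neutralized. She should report no appreciable neutralization at the concentration tested.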